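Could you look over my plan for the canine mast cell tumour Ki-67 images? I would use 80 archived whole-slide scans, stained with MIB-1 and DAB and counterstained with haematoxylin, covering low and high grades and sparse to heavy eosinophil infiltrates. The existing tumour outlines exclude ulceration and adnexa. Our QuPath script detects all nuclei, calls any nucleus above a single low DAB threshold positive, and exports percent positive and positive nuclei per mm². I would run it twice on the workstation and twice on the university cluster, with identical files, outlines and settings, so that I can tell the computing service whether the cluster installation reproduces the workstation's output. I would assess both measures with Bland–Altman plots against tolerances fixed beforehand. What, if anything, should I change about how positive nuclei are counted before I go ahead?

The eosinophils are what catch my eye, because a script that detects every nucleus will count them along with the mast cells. Unstained ones would dilute the percentage, but any that pick up faint brown signal could pass your low threshold and inflate both percent positive and positive density. That would be a real worry if you were estimating tumour proliferation, comparing grades or applying a prognostic cutoff.

Can it affect whether two installations agree? Both receive identical files, outlines and settings, so an eosinophil called positive on the workstation should also be called positive on the cluster. Its contribution cancels in the difference. If the machines treat it differently, you have found exactly the kind of discrepancy that the computing service wants to hear about. Faint nuclei near the threshold and crowded infiltrates may even help to expose small differences in image decoding or segmentation.

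Your repeat runs separate variation within each machine from a difference between them, and the tolerances are already fixed. I would change nothing about how positive nuclei are counted. Go ahead with the single threshold on all 80 scans and assess both measures as planned.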